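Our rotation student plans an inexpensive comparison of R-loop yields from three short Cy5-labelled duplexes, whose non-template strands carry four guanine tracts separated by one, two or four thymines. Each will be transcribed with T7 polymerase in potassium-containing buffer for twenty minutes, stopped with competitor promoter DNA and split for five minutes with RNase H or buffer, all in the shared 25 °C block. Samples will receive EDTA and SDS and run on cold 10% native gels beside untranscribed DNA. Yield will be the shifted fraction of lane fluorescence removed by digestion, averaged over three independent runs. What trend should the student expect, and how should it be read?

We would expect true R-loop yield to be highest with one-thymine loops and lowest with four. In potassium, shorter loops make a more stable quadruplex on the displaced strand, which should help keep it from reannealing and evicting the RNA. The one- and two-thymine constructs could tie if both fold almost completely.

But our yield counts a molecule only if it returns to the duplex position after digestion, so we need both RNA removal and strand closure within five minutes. Have we any grounds for assuming that either step finishes equally for all three constructs? Five minutes at 25 °C is a mild digestion, and the feature we are varying, quadruplex stability, might also affect how readily the R-loop is cleared. Any survivor would be subtracted as background. That risk looks greatest with one-thymine loops, so the measured trend could flatten or reverse in all three runs. This remains a suspicion, and labs' results on such resistance are mixed, so it needs checking with these templates and this enzyme.

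We would have the student calculate yield from the R-loop bands as a fraction of the undigested lane, reporting the resistant share separately. To identify those bands, one pilot should include transcription with ITP plus GMP replacing GTP, which weakens hybrids, beside folded, untranscribed DNA marking the quadruplex alone. A digestion time course at 25 and 37 °C would then show whether five minutes was simply too gentle. Survival alone would not disqualify a band.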